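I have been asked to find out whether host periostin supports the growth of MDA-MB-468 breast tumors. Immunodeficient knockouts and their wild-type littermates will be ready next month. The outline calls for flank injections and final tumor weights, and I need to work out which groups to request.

Every tumor would be in the flank, although the question is about the host generally. With MDA-MB-231, losing stromal integrin α11 detectably reduces growth only in the mammary fat pad, whereas Rag1-null strain differences show only subcutaneously. I don't know whether my line and gene behave either way, so I can't pick one site safely.

I'll request four groups of age-matched females, covering both genotypes at both sites, with matching implantation procedure and analgesia. I'll test the genotype-by-site interaction and limit any negative conclusion to the site it came from.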